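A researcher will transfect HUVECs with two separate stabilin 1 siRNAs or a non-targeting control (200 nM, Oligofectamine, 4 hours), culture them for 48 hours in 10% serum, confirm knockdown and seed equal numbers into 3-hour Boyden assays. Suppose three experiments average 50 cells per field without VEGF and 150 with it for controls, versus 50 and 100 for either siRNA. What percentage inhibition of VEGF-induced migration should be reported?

Let's first separate the migration that VEGF causes from what happens anyway. Controls go from 50 to 150 cells per field, a gain of 100. With either siRNA, we go from 50 to 100, a gain of 50. Comparing those gains assumes that the cells we seeded are similarly healthy and able to cross the membrane.

Lipid transfection is most forgiving in robust cell lines, and HUVECs are more delicate primary cells, so we should ask whether apoptosis could be posing as reduced migration. To turn 150 into 100 through death alone, we would need about a third of the seeded cells to be out of action. That should also lower the unstimulated count from 50 to about 33, yet it stays at 50. We also seed equal numbers after the 48-hour culture, which removes earlier losses, and the assay lasts only three hours. Death confined to the VEGF wells is implausible because VEGF promotes endothelial survival.

We might also wonder about 200 nM siRNA, which is high enough to allow off-target effects in primary cells with intact RNA sensing. However, the non-targeting control shares the dose and lipid exposure. A sequence-specific artefact would require two different siRNAs to reduce the VEGF response by the same amount while both sparing basal movement. With knockdown confirmed, loss of stabilin 1 is much the simpler explanation.

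So we calculate 100 × [1 − (100 − 50)/(150 − 50)] and report 50% inhibition of VEGF-induced migration for each siRNA, with basal migration unchanged. The 33% fall from 150 to 100 describes total migration in the presence of VEGF, which includes the baseline that VEGF did not induce.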